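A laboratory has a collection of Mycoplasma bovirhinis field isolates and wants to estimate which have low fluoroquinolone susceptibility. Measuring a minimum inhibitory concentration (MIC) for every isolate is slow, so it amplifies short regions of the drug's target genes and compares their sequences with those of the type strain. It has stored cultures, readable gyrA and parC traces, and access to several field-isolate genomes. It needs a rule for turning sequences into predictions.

The rule follows from the difference between what a cell carries and what PCR reveals.

Let G mean a GyrA Ser83 substitution and C a ParC Ser80 substitution. G can be nearly universal in field isolates, so the familiar rule, "G and C," depends mostly on C.

However, most Japanese isolates surveyed possess parC′, usually in addition to parC. Let P mean a Ser80 substitution in this homolog. It too is associated with high MICs, which gives:

**Predicted low susceptibility = G and (C or P).**

The two proteins differ at about a quarter of their positions, and type-strain primers cannot be relied on to reveal P. An isolate with P alone therefore yields a normal parC trace, with no failed reaction to raise suspicion. Roughly half of the mutants can disappear this way.

It follows that all homologs must be found first. Run tblastn with ParC against field genomes using genetic code 4, retaining distant matches other than GyrA. If none shows parC′, obtain the genome of a high-MIC isolate whose parC is wild type or will not amplify.

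Each term then needs its own measurement. Amplify and sequence three separate 450–550 bp products from every isolate, covering GyrA positions 70–90 and positions 67–87 of each homolog (E. coli numbering). Because those regions are conserved, specificity must come from primer 3′ ends at flanking differences. Verify it by sequencing products from an isolate possessing both genes.

The terms must also describe one strain, so use cloned cultures, which also avoids cross-amplifying M. verecundum. With sound controls, one homolog may be absent, but losing both voids the result.

Apply the formula, reserving higher susceptibility for isolates whose homologs are all wild type. Remaining combinations require MICs.

Finally, P is supported only by association in one country. Compare some predictions with MICs, including P-only and predicted susceptible isolates, and pursue unexplained high values as possible missed copies. The formula predicts slightly overlapping MIC groups and does not predict cure.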